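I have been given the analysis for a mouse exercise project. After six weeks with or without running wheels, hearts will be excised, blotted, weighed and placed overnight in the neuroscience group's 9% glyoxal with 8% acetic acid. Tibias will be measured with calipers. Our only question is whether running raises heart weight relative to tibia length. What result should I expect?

I notice a size measurement sharing a protocol with a preservative meant for another organ. Treatments moved between tissues can distort the new one, biasing whatever is measured afterwards. This mixture does shrink mouse heart fibers and spoil their staining, so an immunofluorescence project would start with plain 3% glyoxal in PBS.

But it can only bias a measurement made after exposure. These hearts reach the balance before the fixative, and the tibias never enter it. The muscle may well shrink overnight without changing either number.

I expect modestly heavier hearts in the runners, as endurance exercise usually produces. I'll divide each fresh weight by tibia length and compare the groups, with no shrinkage correction and no change to the fixative.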